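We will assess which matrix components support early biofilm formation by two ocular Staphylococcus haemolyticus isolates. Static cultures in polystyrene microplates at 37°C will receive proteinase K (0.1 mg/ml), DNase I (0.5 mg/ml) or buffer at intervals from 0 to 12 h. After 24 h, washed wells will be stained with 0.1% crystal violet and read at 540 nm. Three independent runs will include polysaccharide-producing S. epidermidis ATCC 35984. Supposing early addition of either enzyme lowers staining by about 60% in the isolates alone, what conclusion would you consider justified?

Crystal violet measures retained biomass, so weaker staining could in principle mean poorer growth. To explain a 60% fall, however, both enzymes would have to suppress growth substantially in both isolates while sparing S. epidermidis. Neither is ordinarily antibacterial to staphylococci at these concentrations, since they do not breach the peptidoglycan wall or reach the chromosome. The unaffected reference strain also argues against general toxicity. Reading the turbidity of resuspended, unwashed wells would confirm this cheaply.

The other consideration is what the enzymes reach. Proteinase K cleaves wall-anchored adhesins as well as free matrix proteins, so early treatment can impair both attachment and accumulation. That affects where you place the proteins, but not the finding that they matter.

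I would consider it justified to conclude that extracellular or surface proteins and extracellular DNA both support early biofilm formation in these two isolates under your conditions, in contrast to the polysaccharide-dependent reference. Similar reductions are compatible with the two working in one network. The 60% values describe dependence on each component and are not shares of matrix mass, and they leave open an additional role for polysaccharide.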